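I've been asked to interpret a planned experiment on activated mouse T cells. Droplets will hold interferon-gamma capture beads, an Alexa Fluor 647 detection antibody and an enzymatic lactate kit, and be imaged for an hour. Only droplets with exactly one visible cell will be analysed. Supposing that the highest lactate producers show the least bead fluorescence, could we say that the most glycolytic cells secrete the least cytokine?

My first thought is that doublets could inflate lactate, but the single-cell rule covers that. I'm less comfortable that the two readings come from one tiny volume, with a live cell exposed to both sets of reagents. If one assay's chemistry lets certain cells ruin the other's label, I get a relationship between channels that needn't reflect secretion at all.

I know that a substantial, variable share of mouse B cells destroys Alexa Fluor 647 when this sort of kit is present, probably by oxidation, and that these cells lean toward higher lactate release. I can't assume that T cells do it too. If they did, though, high lactate would come with dim beads, exactly the supposed finding, and we'd announce a metabolic trade-off on the strength of lost dye.

So I need to see whether fluorescence has moved or disappeared. I'll request the most strongly activated cells with and without kit, imaged every ten minutes, and examine whole-droplet intensity before any cytokine calculation. Binding to beads should leave the total about level, whereas destruction should lower it in occupied droplets and spare empty neighbours. I'll flag percentage losses above the median plus three standard deviations of occupied, kit-free droplets. If the kit adds none, this explanation falls away. If it adds many, I'll enter their cytokine as unmeasurable, use the kit-free run for population secretion, and make no claim about the highest lactate producers from the selected cells that remain.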